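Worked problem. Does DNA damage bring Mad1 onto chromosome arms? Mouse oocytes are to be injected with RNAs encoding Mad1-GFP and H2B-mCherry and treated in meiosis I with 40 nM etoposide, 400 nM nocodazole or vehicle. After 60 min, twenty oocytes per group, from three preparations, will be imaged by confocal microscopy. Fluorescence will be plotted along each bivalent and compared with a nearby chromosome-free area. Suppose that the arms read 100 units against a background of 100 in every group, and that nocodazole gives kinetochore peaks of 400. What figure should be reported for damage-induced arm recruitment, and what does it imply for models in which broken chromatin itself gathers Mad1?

The etoposide concentration stands out: 40 nM is roughly a thousandfold below the tens of micromolar normally used to damage oocyte chromosomes acutely. An hour at this dose probably produces few breaks, and nothing here confirms any. The nocodazole peaks, 300 units above background, show that Mad1-GFP is detectable at kinetochores, but say nothing about whether etoposide worked.

The arm signal is 100 − 100 = 0 in every group, so we report no detectable recruitment at 40 nM. This cannot count against models in which broken chromatin gathers Mad1, since barely damaged arms would give zero either way. We should check the units, then repeat at about 40 µM, confirming damage by γH2AX staining.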